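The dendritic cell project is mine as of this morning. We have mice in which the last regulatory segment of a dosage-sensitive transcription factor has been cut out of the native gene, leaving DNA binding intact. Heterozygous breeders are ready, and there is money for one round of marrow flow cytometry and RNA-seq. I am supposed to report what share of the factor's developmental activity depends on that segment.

I could simply compare deletion homozygotes, Δ/Δ, with wild type. But that assumes two copies yield a normal amount of protein. If the segment helps turn down its own gene, I could be studying two or three times the usual amount of an impaired factor. I might see a convincing defect and still report too small a share.

Breeding is the slow part, so the null allele gets ordered today. Δ/+ crossed to +/− will give me Δ/−, +/−, Δ/+ and +/+ in equal expected proportions. Separate Δ/+ intercrosses will supply homozygotes. I need complete-loss animals as well, made conditionally if the null is lethal.

Next comes protein, before I spend anything on sequencing. I will gate equivalent progenitor stages and stain intracellularly for a part of the factor that remains. With geometric mean intensities, R = (mutant − null)/(wild type − null). If qPCR shows the message is also up, I will suspect feedback.

That ratio makes the central decision. The mutant closest to R = 1 goes against +/+ in the main flow and RNA-seq analyses. I expect Δ/− to win if homozygotes reach about two. If they are only slightly high, one copy could undershoot, so I will also need Δ/− against +/−. If they are normal, homozygotes are enough.

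I still want phenotypes from both. A more severe block with less protein in Δ/−, alongside roughly normal +/− mice, would point to compensation in Δ/Δ. Some readouts may not differ at all. Should Δ/− remain above normal, even its defect may be an underestimate.

Then there is the word "share". Dividing by the null effect misleads if null cells stop earlier. I will sort the blocked cells without using any of the factor's targets as markers and compare whole transcriptomes for stage. Genes altered only in nulls get their own table, as they could reflect immaturity or activity the mutant retains.

The precedent is just one factor, with self-repression unproven, so I will measure each new allele afresh.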